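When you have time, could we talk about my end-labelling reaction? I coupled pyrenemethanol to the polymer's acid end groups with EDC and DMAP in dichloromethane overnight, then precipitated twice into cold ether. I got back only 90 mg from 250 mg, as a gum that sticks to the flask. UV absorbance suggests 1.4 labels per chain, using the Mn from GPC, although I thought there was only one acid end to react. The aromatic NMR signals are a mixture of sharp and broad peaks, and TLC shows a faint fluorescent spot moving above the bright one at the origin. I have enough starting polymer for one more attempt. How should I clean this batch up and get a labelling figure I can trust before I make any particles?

Your batch most likely still contains free pyrenemethanol, which would explain the sharp aromatic peaks, the mobile spot and at least part of the high UV figure. The broad peaks and bright origin suggest the coupling worked, so save your remaining polymer. Confirm by co-spotting with pyrenemethanol.

I would clean it on Sephadex LH-20 in DMF, or Bio-Beads S-X1 in THF, whichever dissolves it well. A bed about 1.5 by 30 cm is enough for 90 mg. Collect 1 mL fractions, pool the early fluorescent ones that show no mobile spot, and dry to constant weight under vacuum, away from light. Alternatively, dialyse against DMF and then water in compatible regenerated cellulose tubing, with a cut-off well below your Mn. Dialysis also clears EDC urea and DMAP salts, which ether removes poorly and which may contribute to the gumminess.

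Rinse the gum out with solvent to avoid scraping losses. If you kept the ether, evaporate it, since much of the missing polymer is probably there or on the glassware. Avoid further precipitations, which preferentially lose short chains.

Once the mobile spot and sharp aromatic peaks have gone, dissolve two or three weighed portions and measure absorbance near 344 nm against pyrenemethanol standards in the same solvent, subtracting unlabelled polymer. Report micromoles of pyrene per gram, which needs no Mn, and cross-check by integrating the pyrene signals against a backbone peak. GPC with UV detection at 344 nm should show the label eluting only with the polymer.

Treat labels per chain as approximate, because GPC against unrelated standards can easily be out by a factor of 1.4, and you need the purified batch's Mn. If it was made by step growth, some chains may also have two acid ends. A clean batch is usable even if labelling is incomplete, and you can blend it with unlabelled polymer if the particles show strong excimer emission.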